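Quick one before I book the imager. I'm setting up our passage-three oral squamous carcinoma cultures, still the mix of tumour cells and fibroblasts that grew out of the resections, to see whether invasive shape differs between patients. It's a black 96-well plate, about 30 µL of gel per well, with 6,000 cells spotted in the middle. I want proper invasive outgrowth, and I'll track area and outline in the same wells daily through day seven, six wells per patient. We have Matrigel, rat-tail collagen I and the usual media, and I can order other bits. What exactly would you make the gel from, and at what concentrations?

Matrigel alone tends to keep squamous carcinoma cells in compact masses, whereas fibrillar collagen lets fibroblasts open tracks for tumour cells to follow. But what else will those fibroblasts do to collagen? They pull on it, and here they are concentrated in one spot on just 30 µL of gel. If it shrinks, area and outline will report contraction, and the same wells may not last seven days.

Would a little collagen be safe? Reasoning cannot settle that. There is experimental evidence in such cultures, though only from a few patients, that even modest additions can contract and destroy the gel at about day five. No safe dose is known. What works is pure Matrigel, with invasion driven by the medium.

I would therefore use Matrigel alone at 4 mg/mL. Set 30 µL for two hours, add 10 µL more, and inject the cells centrally in 5 µL before that sets. Feed with equal parts complete Endothelial Cell Growth Medium 2 and filtered medium conditioned by nearly confluent tumour fibroblasts in DMEM/F12 with 10% serum.

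Before booking, take a few wells per patient through day seven. An intact gel with irregular outgrowth means you can go ahead. An intact gel with small, round masses would send me first to the conditioned medium batch. A retreating gel edge means that the area measurement is unreliable for that culture, however invasive it looks.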